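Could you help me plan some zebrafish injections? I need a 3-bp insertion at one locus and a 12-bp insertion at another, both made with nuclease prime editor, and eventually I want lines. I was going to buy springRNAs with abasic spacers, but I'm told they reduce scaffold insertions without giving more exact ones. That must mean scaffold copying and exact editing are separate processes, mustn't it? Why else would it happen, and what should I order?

You heard correctly about the effect. The spacer lowers scaffold insertions with no detectable increase in exact ones, so the exact share of edited reads can double without your gaining useful alleles. Your explanation is a reasonable candidate, but it doesn't follow from that result. A spacer that rescued some edits while making the guide less active could look the same. Fortunately, the plan works either way.

1. Order a pegRNA with a short homology arm for each locus. This is the big gain, several times more exact insertions than a springRNA at both of your sizes. My best guess is that the arm pairs with the target and defines the second junction, which otherwise depends on sloppier end joining.

2. Use a 13–14-nt arm and a 10–13-nt primer-binding site. Those lengths work, even if others might do better. Don't lengthen them for safety, as an arm near 35 nt with a slightly longer site can reduce yield.

3. For the 3-bp insert, inject the editor as mRNA. You get about the same yield as with ribonucleoprotein, and fewer indels.

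4. For the 12-bp insert, allow for a possibly much lower yield, even with the arm. Ribonucleoprotein would be my opening bet there.

5. Inject a matched springRNA beside each pegRNA, using the same delivery. Include a spacer version only if you are still tempted by it. Sequence amplicons from about ten separate embryos per group.

6. Calculate exact reads divided by all reads for each embryo, and compare guides on that. Don't count scaffold-containing reads as edits you could recover.

7. Raise fish from the better group and measure transmission by outcrossing, since the embryo ranking doesn't give you a germline rate.

Put the spacer money toward the two short-arm pegRNAs and their plain springRNA controls.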